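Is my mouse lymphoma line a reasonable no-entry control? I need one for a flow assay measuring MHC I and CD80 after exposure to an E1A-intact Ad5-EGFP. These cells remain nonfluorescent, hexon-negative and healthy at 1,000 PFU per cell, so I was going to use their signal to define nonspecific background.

Check E1A first. Dark, healthy mouse cells can express it and raise both markers, so you could be subtracting a real response. Blot at 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, alongside permissive human cells and an immediately washed sample. New E1A disqualifies the line as your control and makes it worth keeping for immune studies. Accept it as negative only if E1A is absent at the top dose while the human cells express it. How often this stall occurs is unknown.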